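An insect grower naturally expects that feeds at the same temperature on harvest day gave larvae the same conditions. In fact, each moist feed warms itself on its own timetable, and a large midweek gap can close completely. In general, agreement at the finish says little about what came before.

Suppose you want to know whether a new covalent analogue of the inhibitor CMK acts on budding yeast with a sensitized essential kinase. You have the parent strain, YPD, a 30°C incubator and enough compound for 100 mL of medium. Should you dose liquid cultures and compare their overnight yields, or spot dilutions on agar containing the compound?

Overnight yield leaves a long interval unwatched, in which a delayed culture can draw level with its control.

| Insect rearing | Inhibitor test |
|---|---|
| Different feeds | Compound or solvent |
| Midweek temperature gap | Early inhibition |
| Matching harvest readings | Matching yields |
| Overheating overlooked | Active compound rejected |

The match is one of timing only. With CMK itself, inhibition in liquid can weaken within about one cell cycle, probably because cells replace the kinase as free drug diminishes. Labs' findings are mixed, and the analogue may behave differently.

Daily readings reveal the grower's missing difference, whereas a growth assay needs the inhibition prolonged. Choose agar, on which 10 µM CMK can stop dilute cells for days. Start the analogue at that concentration, spot threefold dilutions of both strains, include solvent plates and score after two to three days at 30°C. Titrate if the result is unclear. To check for fading in liquid, blot a substrate at zero, 15 and 90 minutes, and try redosing every 20–30 minutes if phosphorylation returns.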